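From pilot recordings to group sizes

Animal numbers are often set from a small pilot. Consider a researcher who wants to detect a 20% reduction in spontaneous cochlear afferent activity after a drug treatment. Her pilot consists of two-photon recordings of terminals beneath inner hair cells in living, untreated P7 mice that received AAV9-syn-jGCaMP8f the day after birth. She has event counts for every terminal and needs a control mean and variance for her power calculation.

Both the pilot and the main experiment should use a transgenic reporter, such as Snap25-GCaMP6s. Her viral counts may be an order of magnitude too low, most likely because faintly expressing terminals lose small transients in noise. Group sizes calculated from them would reflect poor detection. Identically injected animals can reveal that activity has been abolished, but are poorly suited to a 20% change.

She should keep the cochlear duct sealed and image both sides of the hair cells for at least five minutes. After motion correction and segmentation, she calculates (F − F0)/F0, with F0 as baseline, and counts peaks exceeding two standard deviations of the trace and 200 ms at half maximum. Pooling each hair cell's terminals, merging peaks within one second and dividing by time should give roughly one or two events per minute. The mean and variance across animals then enter the power calculation.

The size and cause of the viral deficit are not firmly established. Plotting rate against brightness and noise in both pilots will help her judge it.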